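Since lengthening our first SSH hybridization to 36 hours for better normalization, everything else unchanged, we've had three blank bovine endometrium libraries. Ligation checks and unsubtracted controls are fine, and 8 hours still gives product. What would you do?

I'd keep 36 hours but add polyethylene glycol (PEG) to the second hybridization. Amplifiable hybrids carrying both adaptors form there from leftover single-stranded tester, probably now too dilute to anneal. PEG raises its effective concentration, which fresh driver cannot.

- Restart from your existing ligated tester, with the drop fully covered in oil. A shrunken drop would point to evaporation. Heat damage could also contribute.
- Combine the samples without denaturing, raise PEG 8000 to about 15% (10 µl at 5% needs 2.5 µl of 55% stock), and hybridize for 24 hours.
- The best timing depends on the material, so run 8 hours alongside, and check by qPCR that a housekeeping gene falls and a known target rises. If you can't raise PEG, stay near 8 hours and accept weaker enrichment.
- If abundant clones still dominate, screen them out by colony hybridization, or add those fragments to the driver.

Don't rescue the blank libraries with many extra cycles, as you would mostly clone background.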